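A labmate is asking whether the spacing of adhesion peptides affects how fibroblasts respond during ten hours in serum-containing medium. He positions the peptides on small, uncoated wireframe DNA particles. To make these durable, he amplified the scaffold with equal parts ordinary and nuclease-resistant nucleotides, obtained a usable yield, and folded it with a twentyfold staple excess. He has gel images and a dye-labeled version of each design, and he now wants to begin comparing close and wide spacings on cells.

The spacing comparison should wait for a new scaffold. Peptides sit at their intended distances only on correctly folded particles, and a 50% α-thio-dNTP mixture gives poor folding despite respectable synthesis. Such particles also break down easily, so he could conclude that spacing is irrelevant when the cells never encountered it. His generous staple excess offers no assurance.

He should drop to 20% by supplying every base as 40 µM α-thio-dNTP plus 160 µM ordinary dNTP. Protection is best near 15–20%, and even 35% leaves some scaffold unfolded. He should then examine each design by atomic force microscopy beside an unmodified counterpart, reducing the substitution if loose scaffold is more frequent.

Next, he should measure survival in the actual medium. With donor intensities from doubly labeled and donor-only particles, E = 1 − I_DA/I_D. A final DNase digestion supplies the baseline for the intact fraction, (E − E_digested)/(E_initial − E_digested).

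Even a doubling of survival may leave only about half intact. Evidence beyond one geometry is lacking, so he must confirm that both designs persist similarly before attributing any difference to spacing.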